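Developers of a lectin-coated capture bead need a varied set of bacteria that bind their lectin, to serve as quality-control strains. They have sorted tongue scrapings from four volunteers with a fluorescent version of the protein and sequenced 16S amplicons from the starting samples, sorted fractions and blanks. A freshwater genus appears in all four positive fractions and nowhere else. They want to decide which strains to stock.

Positive cells of a taxon can be counted two ways, giving u × b = f × p. Here u is input abundance, b is binding probability, f is the positive event share, and p is positive-fraction abundance. Thus b = f × p / u. When u lies below detection, b cannot be estimated, yet it may be high. Habitat never enters this calculation, so discarding the freshwater genus could waste a binder. Leave it unscored, culture it alongside the best scorers, and stock it if a competing sugar blocks its staining, whatever its origin.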